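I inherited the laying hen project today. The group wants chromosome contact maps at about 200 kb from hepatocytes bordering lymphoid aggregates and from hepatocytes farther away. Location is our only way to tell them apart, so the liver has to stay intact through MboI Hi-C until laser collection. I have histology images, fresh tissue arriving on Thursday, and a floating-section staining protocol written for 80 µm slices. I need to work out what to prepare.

I can't borrow that thickness. It would make handling easy, but MboI would probably leave much of the chromatin uncut. I need about one nuclear diameter, so I'll start at 8 µm.

What will hold it together? I'll rely on 4 h in 1% paraformaldehyde at 17°C, followed by glycine. Less than 3 h leaves liver too soft. After cold lysis, I shouldn't lose my nerve over the 1.2% SDS at 65°C for an hour, because properly fixed sections tolerate it and it helps digestion. Triton quenching, overnight MboI, biotin fill-in and ligation come next.

The ceiling of roughly 10 µm comes from mouse liver, and I don't know that hens match. I'll put 8, 10, 20 and 40 µm samples on a gel and look for smearing that ligation reverses. Micrococcal nuclease would falsely reassure me, since it copes with thick slices.

For 200 kb I want about 300 cell equivalents, or 600 sliced nuclei. I mustn't divide DNA mass by the usual 6 pg, though, because a diploid chicken nucleus holds only about 2.5 pg.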